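Dear student,

How often does a reaction stop at the job we give it?

In some sequencing libraries, an enzyme copies RNA to its end and then jumps to a tagged oligonucleotide. Byproducts containing the starting primer also appear, possibly because the enzyme copies that primer and jumps from there too. They can travel through the procedure like real products.

In mass spectrometry, a normally gentle discharge source is meant simply to give molecules a charge. In very dry gas it shatters small ketones, probably because a more energetic proton donor takes over. In both cases, a trusted step produces forms that nobody ordered.

Now to your plan.

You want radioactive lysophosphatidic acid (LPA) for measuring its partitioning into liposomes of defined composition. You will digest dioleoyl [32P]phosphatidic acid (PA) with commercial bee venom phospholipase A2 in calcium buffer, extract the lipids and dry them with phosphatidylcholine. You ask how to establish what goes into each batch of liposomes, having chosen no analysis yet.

Your trusted step is the digestion, and anything else active in that tube gets its chance at your product. Like the ketone, LPA has a piece to lose. Unlike the spectrometer, though, a radioactivity scan would not display the remaining lipid. You could assume too much LPA and unknowingly build another component into your membranes.

No analogy could tell you which component, but bee venom preparations can produce monoglyceride, probably because a contaminating phosphatase attacks LPA. The 32P enters the water while monoolein stays in the chloroform. A lone LPA spot with no PA therefore establishes neither full yield nor a mixture of just LPA and fatty acid.

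The evidence is qualitative, so run a time course with your lot and a no-enzyme control. Develop samples beside monoolein in hexane/diethyl ether/acetic acid, 60:40:1, and stain with primuline. For the liposomes, isolate LPA by preparative TLC, recheck it by staining, and measure it by phosphate assay.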